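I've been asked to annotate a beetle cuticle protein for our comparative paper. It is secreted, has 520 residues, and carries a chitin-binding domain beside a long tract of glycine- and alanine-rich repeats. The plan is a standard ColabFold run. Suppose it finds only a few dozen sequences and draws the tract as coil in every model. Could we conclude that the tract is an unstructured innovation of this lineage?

Both halves of that claim would depend on one search failing to match a stretch of very restricted composition. Failure is weak evidence there, since a search can overlook abundant similar sequences, probably by suppressing biased matches. A prediction fed by that search inherits the omission.

So "no relatives" and "no structure" might be the same observation counted twice. MMseqs2 could have collected its few dozen hits on the chitin-binding domain, leaving AlphaFold2 nothing for the tract. We would overstate both novelty and disorder. I know of this only from slender evidence on silk, so for cuticle I need to check.

First I'll count non-gap sequences position by position. If the tract is nearly empty, I'll search it unmasked with Jackhmmer against UniRef90, small BFD and MGnify, starting from 50% coverage and 20% identity. That can raise the count by hundreds of times. I'll confirm that new hits lie over the repeats, then compare five fresh models. Extra hits might share only composition, and a recurring fold would be only a candidate, but they would undercut our argument from absence. The annotation will wait until I can report depth and pLDDT for each domain under both searches.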